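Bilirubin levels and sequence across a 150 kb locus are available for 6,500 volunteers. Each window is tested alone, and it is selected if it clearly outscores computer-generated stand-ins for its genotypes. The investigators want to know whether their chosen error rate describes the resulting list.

Shared inheritance gives a null variant a standardized slope of rβ when it has correlation r with a cause of effect β. Its stand-in, or knockoff, must therefore reproduce r. Falling short may explain why 50-state hidden Markov knockoffs can exceed the target under marginal testing, even for common variants.

Sequential regression aims at r directly and usually calibrates better. Fit each dosage on neighbors outside its tightly linked cluster and their existing knockoffs, then add permuted residuals. Confirm generator and test together by averaging the false fraction across hundreds of simulated traits with known causes.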